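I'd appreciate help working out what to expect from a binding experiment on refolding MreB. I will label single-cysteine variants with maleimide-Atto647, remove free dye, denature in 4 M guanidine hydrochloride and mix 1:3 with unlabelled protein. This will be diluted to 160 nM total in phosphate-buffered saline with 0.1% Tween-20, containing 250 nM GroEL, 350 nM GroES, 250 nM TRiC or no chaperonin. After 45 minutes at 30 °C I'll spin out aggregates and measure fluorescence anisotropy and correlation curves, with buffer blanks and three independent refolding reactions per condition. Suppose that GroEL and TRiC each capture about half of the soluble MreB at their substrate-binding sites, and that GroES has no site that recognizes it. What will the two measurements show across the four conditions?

Capture moves the dye from a protein of about 37 kDa to a complex of 800–900 kDa, slowing diffusion roughly threefold. Anisotropy responds less strongly, because free MreB already tumbles slowly relative to the dye's lifetime of a few nanoseconds. Its rise will depend largely on how much binding restricts local motion, so a mobile labelling site could give a small change despite real capture.

Non-specific association with any added protein could mimic binding, but occupying a substantial fraction of MreB at these concentrations would require a dissociation constant of roughly a micromolar or tighter. That is unlikely for incidental sticking in physiological salt with Tween-20, and GroES, at the highest molar concentration, provides a check. At no more than about 0.2 mg/mL, the added proteins also contribute negligible viscosity. Tween micelles could associate with dye or unfolded protein, but they are present in every condition and are much smaller than either chaperonin.

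GroEL and TRiC should therefore both give higher anisotropy, modestly so at some sites, and correlation curves shifted to longer times. Two-component fits should assign roughly half the molecules to the slow species if binding leaves brightness unchanged. GroES should resemble the no-chaperonin sample in both measurements, supporting specific capture by GroEL and TRiC.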